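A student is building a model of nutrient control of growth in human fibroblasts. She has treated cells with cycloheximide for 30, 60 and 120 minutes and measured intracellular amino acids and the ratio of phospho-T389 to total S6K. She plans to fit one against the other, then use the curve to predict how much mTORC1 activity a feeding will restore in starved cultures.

Every point on her curve comes from cells that have been unable to replace their proteins for at least half an hour.

**Question 1. Can the curve predict the effect of feeding?**

It cannot do so reliably. GATOR1 restrains mTORC1, and its subunit NPRL2 can vanish quickly once synthesis stops, halving about every 15 minutes when tagged and overexpressed. Her later samples may have both more amino acids and less restraint. The fit would credit both effects to amino acids and could exaggerate the benefit of feeding.

**Question 2. Which data should go into the model?**

She needs data from direct addition, with no inhibitor present. She should starve cells of amino acids for 50 minutes, with any serum dialyzed. Next she should add warm, pH-neutral amino acids, including glutamine, up to normal medium levels, with intermediate doses to fill out the curve. Serum and glucose must stay fixed. After 10 minutes, she should lyse these cells alongside mock-treated starved cells and repeat her measurements.

**Question 3. Could any cycloheximide data be used?**

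She would first have to sample drug and vehicle cultures at 0, 5, 10, 15 and 30 minutes for NPRL2, amino acids and S6K phosphorylation. Detecting NPRL2 requires an antibody validated on depleted cells or a tag on the endogenous gene. Its stable partner NPRL3 cannot stand in. Fitting ln(NPRL2/loading control) against time gives the half-life as −0.693/slope.

Only an interval in which amino acids and phosphorylation climb before NPRL2 drops would support a nutrient interpretation, and loss of another unstable inhibitor, REDD1, could contribute even then. Otherwise, her curve describes only translation inhibition. She cannot correct it using the 15-minute figure, since endogenous NPRL2 may be more stable and its loss has not been shown to cause the activation.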